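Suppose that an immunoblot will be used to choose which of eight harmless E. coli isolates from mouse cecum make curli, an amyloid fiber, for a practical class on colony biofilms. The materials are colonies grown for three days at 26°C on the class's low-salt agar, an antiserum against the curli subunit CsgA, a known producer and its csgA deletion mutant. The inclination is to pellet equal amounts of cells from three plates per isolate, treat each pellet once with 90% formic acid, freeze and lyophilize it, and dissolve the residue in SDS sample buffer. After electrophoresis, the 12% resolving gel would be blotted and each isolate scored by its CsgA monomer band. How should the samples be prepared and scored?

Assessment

CsgA in a mature curli fiber is held in a stack of hydrogen-bonded sheets that survives boiling in SDS, so an untreated producer could leave its protein in the well and look negative. Concentrated formic acid takes that stack apart, releasing subunits of roughly 15 kDa that we can detect on a 12% gel. The question is whether they stay apart once the acid is gone.

Reassembly requires subunits to move and meet. In the acid they are unfolded, in the frozen and dried sample they are essentially immobile, and when water returns it brings a large excess of SDS, which coats them with negative charge. That leaves little opportunity to rebuild fibers. Some material might resist a single treatment, but this would weaken a band rather than erase it, and we only need to identify clear producers.

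The acid could also damage the protein, since it can formylate side chains and cleave bonds next to aspartate. Extensive cleavage takes many hours or heat, however, and freezing slows both reactions. An antiserum generally recognizes several epitopes, so a few modifications should not abolish binding. Lyophilization removes the volatile acid, and the known producer would expose any serious loss during handling.

Then there are the colonies themselves, in which expression varies with age and position. Three days at 26°C on low salt favors curli, and the stable fibers accumulate even after cells stop making them. Unassembled CsgA tends to diffuse into the agar or be degraded, so a strong band from pelleted cells is good evidence of fibers. An isolate that makes curli only at 37°C would score negative, which is the right answer for this class.

We can be confident in preparing the samples as proposed, with one formic acid treatment, lyophilization and SDS sample buffer. We should score an isolate as positive when its three plates give a monomer band matching the one present in the known producer and absent from the deletion mutant.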